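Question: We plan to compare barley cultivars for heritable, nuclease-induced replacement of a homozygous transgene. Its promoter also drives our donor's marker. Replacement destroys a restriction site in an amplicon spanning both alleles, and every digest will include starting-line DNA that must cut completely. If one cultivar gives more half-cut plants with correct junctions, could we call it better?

Best answer: Incomplete digestion is the usual worry, but your control covers that. The weakness is counting events by product length, which lumps together everything of that length. Reverse transcriptase assays overcount jumps to a second template this way, because jumps to another copy of the first give equally long products.

Your donor can recombine into the same junction and land elsewhere, and half cutting can reflect mutations or tissue outside the germline. You could crown a cultivar that transmits no replacements.

Compare confirmed inheritance instead. In each cultivar, advance fully resistant plants with any junction first, even oversized ones. The evidence is limited, but losing both sites probably marks the strong cutting that makes replacement heritable. Give half-cut plants spare places. Genotype twelve selfed offspring each for the junction without the original allele, and verify both ends before counting an event.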